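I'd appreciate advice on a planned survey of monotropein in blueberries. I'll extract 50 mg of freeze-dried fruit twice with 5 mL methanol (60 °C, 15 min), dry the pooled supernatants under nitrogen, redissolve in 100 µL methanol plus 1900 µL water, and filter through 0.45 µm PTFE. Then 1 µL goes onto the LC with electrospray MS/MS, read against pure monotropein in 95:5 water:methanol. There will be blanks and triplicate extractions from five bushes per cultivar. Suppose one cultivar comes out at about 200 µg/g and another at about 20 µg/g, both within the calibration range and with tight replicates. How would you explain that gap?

Let's imagine that the tenfold gap turned out to be wrong and work backwards. Blanks would catch contamination, and replicates would catch scatter, but neither would see a consistent loss or signal change in one cultivar, because our standards never meet the fruit or go through extraction.

We can try preparation first. Monotropein is a polar glycoside, so warm methanol should extract it and 95% water should redissolve it. Short treatments at 60 °C are fairly mild, it will not evaporate under nitrogen, and it has little reason to stick to PTFE. Some loss is possible, but shared losses cancel in the ratio. We would need one cultivar to lose about 90% while the other lost almost nothing, which is implausible for similar fruit treated identically.

The stronger candidate is ion suppression. Our final extract represents 25 mg of fruit per mL, with roughly 5 or 0.5 µg/mL monotropein. It is rich in sugars and acids, and a polar analyte may elute near them. That could shift the absolute values by tens of percent, perhaps even twofold. However, we inject only 1 µL, and both cultivars bring broadly similar sugar loads. Even a twofold difference in suppression would leave a fivefold gap. To explain everything, we would need a tenfold difference in response, consistently across five bushes each, and nothing here points to that.

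So we would read the gap as a real difference in monotropein content, roughly tenfold. Assuming comparable ripeness and growing conditions, the likeliest cause is genetic variation in how much the cultivars make and store, and differences of this size are ordinary for plant specialised metabolites. Spiking each cultivar's powder before extraction would tell us how accurate the figures of 200 and 20 µg/g are, but we would expect the ranking and the large gap to hold.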